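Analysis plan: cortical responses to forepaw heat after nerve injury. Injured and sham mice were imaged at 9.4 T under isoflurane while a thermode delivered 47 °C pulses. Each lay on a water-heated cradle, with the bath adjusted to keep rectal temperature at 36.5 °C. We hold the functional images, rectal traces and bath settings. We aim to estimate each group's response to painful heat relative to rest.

The usual analysis accepts normal rectal temperature as evidence of a thermally neutral baseline. However, a floor replaces whole-body heat loss through a small patch, which can reach 44–47 °C while the back stays near 35 °C. Heat nociceptors start firing around 40–42 °C, so rest may include noxious input.

Before interpreting the contrasts, we will do the following.

1. We will calibrate thin fiber-optic probes, including inside the magnet.
2. Using the original cradle, coil and bath settings, we will stabilize a mouse in the bore and measure the skin–floor interface over the pipes, at mid-trunk and at the front, plus back, scalp and air.
3. We will report each site separately, alongside the stimulus temperature measured at the paw.

If contact exceeds about 39 °C, future cohorts will lie on a grid in a chamber with air near 36 °C. If remeasurement is impossible, we will state that skin temperature was unmeasured and that comparable cradles produce ventral hot spots of 40–47 °C. Suppression of forepaw responses will be described as a possible, untested confound.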